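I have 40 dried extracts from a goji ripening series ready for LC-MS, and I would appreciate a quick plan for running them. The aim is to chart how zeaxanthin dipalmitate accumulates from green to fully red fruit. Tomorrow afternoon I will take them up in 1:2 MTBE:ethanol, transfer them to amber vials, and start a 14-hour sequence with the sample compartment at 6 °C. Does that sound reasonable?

Refrigerating the vials is the customary protection for carotenoids, but here it could cost half your diester signal within hours. The ester probably crystallizes, even with MTBE present.

Hold the compartment at 20 °C and let 0.1–0.2% butylated hydroxytoluene handle oxidation. Just before loading, dissolve each residue in the MTBE first, then add the ethanol and filter.

Losses are likely to vary between extracts, so first inject your reddest sample hourly for 14 hours. Regress area on time and calculate hourly percent drift as 100 × slope / intercept. Start the series once drift is negligible.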